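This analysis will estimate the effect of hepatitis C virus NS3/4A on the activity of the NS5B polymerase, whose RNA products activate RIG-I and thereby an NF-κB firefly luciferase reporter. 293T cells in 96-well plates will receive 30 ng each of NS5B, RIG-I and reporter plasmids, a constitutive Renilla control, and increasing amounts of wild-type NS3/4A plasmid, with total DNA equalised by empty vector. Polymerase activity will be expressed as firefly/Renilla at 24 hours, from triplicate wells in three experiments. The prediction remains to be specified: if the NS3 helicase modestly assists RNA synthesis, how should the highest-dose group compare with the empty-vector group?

The reporter measures NS5B activity indirectly: its RNA products activate RIG-I, which signals through the adaptor MAVS to NF-κB. Firefly output tracks RNA synthesis only while that pathway remains intact. Suppression by a host protein such as ORP4 could mimic polymerase inhibition, but ORP4 is not being varied here. The decisive interference comes from NS3/4A itself, whose protease cleaves MAVS at Cys508, releasing it from mitochondria and disabling signalling.

We therefore predict that the highest-dose group will fall well below the empty-vector group, probably towards the no-polymerase baseline, even if the helicase modestly assists synthesis. Renilla normalisation cannot correct this, because its expression does not require MAVS. The decrease will not be interpreted as polymerase inhibition.

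To assess helicase assistance, we will repeat the titration with protease-inactive NS3/4A S139A, alongside a version also lacking helicase activity. Parallel wells stimulated with 5′-triphosphate RNA without NS5B will check that signalling is preserved. Only a helicase-dependent, NS5B-dependent increase under those conditions would support enhanced RNA synthesis.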